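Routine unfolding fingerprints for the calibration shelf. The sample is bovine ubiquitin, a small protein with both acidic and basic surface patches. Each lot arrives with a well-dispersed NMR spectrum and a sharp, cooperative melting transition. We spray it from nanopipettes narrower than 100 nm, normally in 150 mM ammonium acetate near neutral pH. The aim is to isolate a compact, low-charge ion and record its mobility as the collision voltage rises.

1. Keep the usual 150 mM ammonium acetate. Low ionic strength is needed when a disordered chain owes its compactness to attraction between oppositely charged regions, which salt screens. Here the NMR spectrum and cooperative melting show a stable fold. Its packed core keeps it compact at this concentration, so the surface patches give no reason to change the buffer.

2. Exchange each lot into that buffer. Removing leftover nonvolatile salts sharpens the peaks and makes the precursor easier to isolate.

3. Use the same emitter size and gentle source settings each time. Activation in the source can unfold ions before the measurement begins.

4. Record mobility for every charge state at low collision voltage. A narrow envelope of low-charge, compact ions shows that the sample has entered the instrument without appreciable unfolding.

5. Isolate an intense, low-charge ion with compact mobility, and use the same charge state for every lot. Unfolding voltages depend on charge.

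6. Raise the voltage in equal steps, recording mobility at each one. Repeat with fresh emitters so that lot differences can be distinguished from spray variation.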